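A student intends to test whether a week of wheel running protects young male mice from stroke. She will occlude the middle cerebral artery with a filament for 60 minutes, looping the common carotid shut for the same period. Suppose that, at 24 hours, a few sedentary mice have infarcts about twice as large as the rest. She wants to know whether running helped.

**What else could explain the large lesions?**
Closing the carotid, even temporarily, can also infarct the posterior cerebral artery territory. This is known in young male Charles River C57BL/6 mice and is possible in hers.

**How can she tell?**
Results vary by lab, so she needs her own sections scored blind for hippocampal and thalamic infarcts.

**What should she do if they are present?**
She should pilot leaving the carotid open, with a 1.5 mm coating and a temporary pterygopalatine tie. If they become rarer and flow still drops over 80%, she should retest running that way.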